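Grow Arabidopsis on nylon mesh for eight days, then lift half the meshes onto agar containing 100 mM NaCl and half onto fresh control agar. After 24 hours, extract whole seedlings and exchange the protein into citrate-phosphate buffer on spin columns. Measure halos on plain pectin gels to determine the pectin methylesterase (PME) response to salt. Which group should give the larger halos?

Comments: This procedure separates the enzyme from the small solutes that made the treatments different. An effect that requires their continued presence cannot survive such a step. Here extraction and the columns remove the applied NaCl, so neither group should stand out, and a real response would go unreported.

The likely action of salt is to make existing PME work faster, leaving its quantity unchanged. Three changes will test this.

1. Specify 500 mM KCl for extraction, with no NaCl.
2. Cast gels with and without an extra 100 mM NaCl, and load 5 µg of at least three independent extracts on both. The salted gels should give larger halos.
3. Reserve seedlings from both groups for pectin dot blots with 2F4, looking for more de-esterified pectin after salt.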